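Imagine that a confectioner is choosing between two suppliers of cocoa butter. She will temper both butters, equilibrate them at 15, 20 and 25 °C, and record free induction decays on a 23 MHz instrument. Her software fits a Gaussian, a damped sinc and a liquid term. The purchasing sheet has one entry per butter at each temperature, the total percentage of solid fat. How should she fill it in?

You may remember that this fit has a weakness in tempered cocoa butter. When β and β′ predominate, the version with one fixed sinc assigns about a fifth of the signal to α that diffraction does not show. That matters when someone wants the α fraction, or the dominant form at around one-third solids.

Now look at her purchasing sheet. It asks for total solids. The error moves signal from one crystal form to another, and she is about to add those forms together. A more elaborate distribution fit, with an echo train, would give the same sum within about 2 percentage points, so she has no reason to take on that work.

She should run her usual three-term fit on each decay. The Gaussian amplitude plus the sinc amplitude is the solid signal. She divides this by the sum of all three amplitudes and multiplies by 100. Then she enters that percentage for each butter and temperature, and compares the suppliers on those totals.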